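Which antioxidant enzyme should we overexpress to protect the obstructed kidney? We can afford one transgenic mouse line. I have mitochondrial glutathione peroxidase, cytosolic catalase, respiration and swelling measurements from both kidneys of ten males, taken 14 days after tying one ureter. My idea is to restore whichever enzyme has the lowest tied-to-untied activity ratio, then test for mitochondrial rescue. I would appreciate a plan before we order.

Ranking by that ratio is customary, but it assumes that the untied kidney stayed normal. That kidney faces a greater filtration load and the animal's circulating injury signals. Its antioxidant enzymes can rise, making an unchanged enzyme on the tied side look depleted. Its mitochondria can also lose considerable function, so a rescue that makes the sides match could leave both impaired.

Hold the order until you have done the following.

1. Set up a new cohort that includes sham surgery on the same days. This matters most, because no reanalysis can supply the missing baseline. At day 14, work up tied, untied and sham kidneys together at the same protein concentration.

2. Obtain confidence intervals for tied minus sham, untied minus sham and the within-mouse difference. Do this for every readout, accepting the untied side as normal only where its interval against sham rules out a meaningful change.

3. Shortlist enzymes that are reduced in tied kidneys relative to sham. A low ratio caused solely by a rise on the untied side gives you no deficit to restore.

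4. Define respiratory rescue as movement toward sham values, testing both pyruvate plus malate and succinate plus rotenone. One substrate, or membrane potential alone, can miss a defect.

5. Keep the absolute 520 nm absorbance with each fractional calcium response, (initial − final)/initial. Otherwise, mitochondria that started swollen and respond weakly could appear protected.

6. Use EGTA and cyclosporin A to check that low absorbance involves permeability transition, since impurities also alter scattering. Compare isolation yields too, though matching yields do not show that mitochondria are healthy.

These contralateral patterns have limited support across strains and time points, so base the purchase on your own sham comparisons. A confirmed deficit makes an enzyme a candidate, and the transgenic experiment will then test whether restoring it helps.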